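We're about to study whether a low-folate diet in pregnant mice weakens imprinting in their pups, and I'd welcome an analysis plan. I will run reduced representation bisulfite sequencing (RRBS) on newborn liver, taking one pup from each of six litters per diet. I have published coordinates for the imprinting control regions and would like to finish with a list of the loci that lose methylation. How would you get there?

Test individual CpGs genome-wide before you apply those coordinates, so that you can see hits between and beside the intervals. In RRBS of mouse embryonic stem cells lacking maternal DNMT3L, strict overlap with the WAMIDEX catalogue misses about half to nearly all hypomethylated CpGs at some imprinted loci. Whether liver has this mismatch is unsettled, so start without assuming that your boundaries are right or wrong.

Begin with at least 20 reads in every pup, a difference of at least 25 percentage points and q ≤ 0.01. At each locus, count the covered CpGs inside the intervals, in the gaps and on the flanks, and plot both diets by position.

Expect imprinted CpGs to sit near 50% in controls, since one parental allele is methylated. Where adjoining hits fall from that level to very low methylation, merge or extend the intervals to include them and report the change. Keep the published edges where covered neighbours lack that pattern. Mark loci with no coverage as unassessable, then build your list from the hits within the resulting intervals.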